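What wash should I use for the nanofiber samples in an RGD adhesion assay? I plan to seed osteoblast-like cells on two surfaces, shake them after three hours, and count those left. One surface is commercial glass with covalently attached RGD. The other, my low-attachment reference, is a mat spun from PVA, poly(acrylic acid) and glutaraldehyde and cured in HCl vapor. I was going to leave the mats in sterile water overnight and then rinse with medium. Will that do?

It will. The thing to ask is where your RGD sits.

If it were blended into the fibers, an overnight bath in water would let it leak away, and cells could clump or come loose even though the mat looked undamaged. Mats of that kind need 1 M NaOH for 12 hours as their first soak after curing, followed by washes in medium.

In your experiment, all the RGD is bound to the glass. The mats carry none, and their job is to provide a surface that cells grip poorly. Water-soaked plain PVA suits that purpose, and there is no peptide in it for NaOH to preserve. Cells do form clumps on plain mats during prolonged culture, but that is no obstacle to using them as a three-hour reference.

Keep your overnight water soak, and rinse until the medium holds its normal pH so that residual acid doesn't affect the cells. Seed both surfaces at the same density, shake them together, and take your counts.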